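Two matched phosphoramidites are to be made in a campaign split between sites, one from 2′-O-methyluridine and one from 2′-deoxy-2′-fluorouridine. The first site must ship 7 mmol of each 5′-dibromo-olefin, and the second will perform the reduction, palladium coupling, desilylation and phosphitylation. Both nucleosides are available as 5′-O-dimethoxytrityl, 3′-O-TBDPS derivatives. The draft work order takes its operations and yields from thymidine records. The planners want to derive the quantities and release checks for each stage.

Put a benzoyl group on N3 of each uridine before exposing its 5′-hydroxyl. The reason lies in how the yield arises. Olefin can come only from aldehyde that remains available, and the thymidine records describe a compound for which enough does. With these uridines unprotected, material drains into a highly polar product that neither heat nor time converts. A C3′-endo sugar may let the uracil reach the aldehyde, though the evidence for this is thin. Protection must thus precede oxidation, and since benzoyl chloride esterifies free alcohols, it must precede detritylation too.

1. React the tritylated nucleoside in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 equivalents of diisopropylethylamine for 3–4 hours at ambient temperature, then work up.
2. Apply 3% trichloroacetic acid in dichloromethane, with 3 equivalents of triethylsilane, for one hour. Wash with bicarbonate and purify by column.
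3. Require a missing imide NH and a benzoyl carbon signal at about 168–170 ppm before proceeding.
4. Behind a shield, heat with 2.5 equivalents of IBX in acetonitrile for two hours, with the bath at 85 °C. Cool, filter and coevaporate with dry acetonitrile.
5. Stir 2 equivalents of CBr₄ with 4 of PPh₃ in dichloromethane at 0 °C for 30 minutes. Drip in the crude aldehyde and allow two hours at room temperature.
6. Perform an aqueous workup, remove phosphine oxide by precipitation in cold ether, and chromatograph in hexane and ethyl acetate.
7. Release the product on a 1:2:1 dibromide mass pattern and a doublet near 6.25 ppm (J ≈ 9 Hz, CDCl₃).

The quantities follow by multiplication. About two thirds survives benzoylation and detritylation, and a little over half of that becomes olefin, giving roughly 0.35. Each target therefore needs 7 ÷ 0.35 = 20 mmol, plus a pilot allowance. A mostly polar pilot calls for checking benzoyl loss, and any other base, sugar or silyl group needs its own pilot.

Ship the products benzoylated, adding 104 g/mol when converting to mass. The group withstands all four downstream operations and leaves during the oligonucleotide's final ammonia treatment.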